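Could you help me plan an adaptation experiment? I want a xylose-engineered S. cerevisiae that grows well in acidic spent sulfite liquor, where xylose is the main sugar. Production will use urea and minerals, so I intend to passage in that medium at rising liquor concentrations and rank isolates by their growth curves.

Your main sugar is the one consumed last. Lines evolved on that recipe become tolerant but can leave nearly all the xylose, and later enrichment won't rescue them. If underfeeding halts passages before xylose use begins, you would be selecting only for survival and quick starts.

Evolve several lines with 10 g/L yeast extract, transferring at an OD600 of about 20 or more. Only some will perform on urea and minerals, so screen every line that way in 80% liquor, scoring density alongside lag. Choose by measured xylose consumption in production liquor at production pH.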